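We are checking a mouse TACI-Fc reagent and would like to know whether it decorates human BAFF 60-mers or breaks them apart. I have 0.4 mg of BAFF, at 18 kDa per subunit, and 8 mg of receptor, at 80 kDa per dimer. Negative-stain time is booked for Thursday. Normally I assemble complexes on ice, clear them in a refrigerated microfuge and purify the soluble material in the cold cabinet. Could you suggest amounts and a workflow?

The most important change is to keep whatever pellets in the cold. With the human TACI-Fc atacicept, almost all the BAFF complex precipitates on ice, leaving free receptor above it. Although it resembles a permanently crosslinked mass, it dissolves at room temperature into intact, decorated particles. That behavior rests on limited work and is not established for your reagent, so the plan includes a test.

1. Exchange both proteins into 20 mM HEPES pH 8.2, 130 mM NaCl.
2. Use 2.5 receptor dimers per BAFF subunit. You need 0.4 mg × 2.5 × (80/18), or about 4.4 mg of receptor. A final volume of 140 µl gives roughly 3 mg/ml ligand and 30 mg/ml receptor.
3. Put a small portion on ice, then return it to the bench. If it clouds and clears, continue below. If it never precipitates, your normal workflow is reasonable. Only if warming fails should you try dilution, more receptor or a monovalent binder.
4. Ice the main mixture for an hour and spin briefly at 4°C. Retain the pellet. Check the supernatant for BAFF before discarding it, since precipitation may be incomplete.
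5. Take up the pellet in the same buffer at room temperature, and do any clarifying spin without refrigeration.
6. Run a 24 ml Superdex 200 Increase at 0.6 ml/min, with the column, buffer and collector all at room temperature. Collect the peak preceding free receptor and keep it off ice.
7. Confirm both components by SDS-PAGE, dilute to about 20 µg/ml and stain with 2% uranyl formate.
8. Image BAFF alone as well, because single complexes and aggregates both elute near the void. Bare particles span about 220 Å. Atacicept-coated ones span about 340 Å, which is a rough guide for yours.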